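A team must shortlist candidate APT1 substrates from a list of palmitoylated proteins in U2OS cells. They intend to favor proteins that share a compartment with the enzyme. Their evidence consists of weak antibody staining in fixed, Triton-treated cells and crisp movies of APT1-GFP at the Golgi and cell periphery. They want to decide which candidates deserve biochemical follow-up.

The shortlist inherits any error in the enzyme's location, so consider how each image arises.

A movie records APT1 joined to a partner of roughly equal size. That partner appears to produce the Golgi and surface pattern, since untagged APT1 is mainly mitochondrial. The ranking must therefore rest on the native protein.

An antibody image records reachable epitopes plus background. Triton opens membranes but does little to unfold crosslinked proteins. If the epitope is buried, as seems likely for APT1, only background remains.

It follows that the fixed cells need unfolding. Omit Triton and give them half an hour in 5% SDS, 10 mM Tris and 1 mM EDTA at pH 9.0, followed by five minutes at 95°C. Once they are cool, wash three times or more in PBS, block overnight, and label APT1 alongside TOM20.

Findings differ among groups, so include APT1-depleted cells under both the old and new treatments. If specific mitochondrial staining emerges, move mitochondrial candidates up the list. Keep cytosolic candidates eligible, because SDS may extract soluble APT1.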